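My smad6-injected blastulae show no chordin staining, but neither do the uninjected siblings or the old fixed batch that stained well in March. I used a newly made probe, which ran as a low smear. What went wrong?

The new probe is almost certainly the problem, most likely through degradation. It failed on embryos that stained before, and an unhydrolysed probe should run mainly as a band. This run therefore tells you nothing about smad6, so save your remaining injected embryos.

There are three likely routes to that smear:

1. RNase got in, often from the miniprep or water. Clean the linearized template with phenol/chloroform, precipitate it, and transcribe with fresh water and RNase inhibitor.

2. Transcription was poor, leaving short products or digested template. Check that the cut plasmid is one band of the right size, that the enzyme cuts at the insert's 5′ end, and that the polymerase gives antisense. Replace old polymerase or labelling mix.

3. The RNA degraded in the gel, and staining failed for another reason. This is less likely because it needs two faults.

To separate these, rerun the probe in a clean tank with fresh buffer beside an RNA ladder or trusted RNA, heating both in formamide loading buffer first. If only the probe smears, discard it. Remake it from 1 µg of template for two hours at 37°C, keeping samples before DNase and after cleanup. A smear in both implicates the template or reaction, whereas a band that disappears implicates the DNase step or cleanup.

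Test the replacement on the March embryos at your usual concentration, alongside any probe known to work. If both fail, replace the anti-DIG antibody and substrate, check that the staining buffer is pH 9.5, and include freshly fixed embryos. Store good probe in hybridization buffer at −20°C.

When you return to the injected embryos, develop them alongside their siblings. Chordin depends on Nodal in urchins and should survive a BMP block, so losing it only in the injected group would suggest that your smad6 dose is inhibiting Nodal too.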